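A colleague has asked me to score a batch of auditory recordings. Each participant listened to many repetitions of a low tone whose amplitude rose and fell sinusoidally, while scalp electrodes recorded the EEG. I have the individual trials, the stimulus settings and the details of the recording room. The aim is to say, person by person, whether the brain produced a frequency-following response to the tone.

I should start from what the sound contains: the carrier, fc, and sidebands at fc ± fm, where fm is the modulation rate. Following any of them counts. Since healthy people sometimes show only a sideband peak, looking at fc alone can lose real responders.

Before opening the data, I will list all three and strike out any on mains harmonics, leaving K targets. I will test each target's power, divided by the mean of M neighboring noise bins, against F(2, 2M) at 0.05/K. One pass is enough, and nobody gets "not detected" until every target has been checked.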